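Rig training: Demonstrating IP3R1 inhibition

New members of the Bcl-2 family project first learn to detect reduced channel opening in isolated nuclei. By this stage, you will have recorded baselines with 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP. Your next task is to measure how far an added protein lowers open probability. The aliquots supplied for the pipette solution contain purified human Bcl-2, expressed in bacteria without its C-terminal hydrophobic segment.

The protein here is purified Bcl-2, which inhibits IP3R1 in patches without its anchor. Anchor removal causes false negatives with Bcl-xL, or with Bcl-2 expressed in cells, and neither applies to this exercise.

1. Use the supplied aliquots, because this construct suits the measurement.
2. Keep IP3 at 1 µM, because saturation can conceal inhibition.
3. Alternate protein and vehicle patches, so that drift affects both equally.
4. Calculate fractional inhibition as 1 − (mean open probability with protein ÷ mean with vehicle), which accounts for buffer effects.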